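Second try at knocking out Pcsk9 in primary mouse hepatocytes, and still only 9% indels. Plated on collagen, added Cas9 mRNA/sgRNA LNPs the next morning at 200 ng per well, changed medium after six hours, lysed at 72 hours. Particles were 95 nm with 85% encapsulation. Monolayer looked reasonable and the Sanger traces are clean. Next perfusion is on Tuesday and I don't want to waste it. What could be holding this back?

My first suspect is the guide, either weak or insufficiently modified, since your particle measurements look fine. Order a published, chemically modified mouse Pcsk9 sgRNA now, and check Cas9 mRNA integrity before formulating.

Next is uptake, which depends on ApoE and can fall as hepatocytes dedifferentiate. On Tuesday, dose once they attach, about four hours after plating, add 1 to 3 µg/mL ApoE or 3% mouse serum, and leave fresh particles on overnight.

Compare both guides at 200, 600 and 1,200 ng, keeping your original condition and adding GFP LNPs with and without ApoE. Dim GFP implicates delivery, while bright GFP with poor editing points first to the cargo. Also transfect the same RNAs with MessengerMAX, which tests them independently and could save the perfusion. If only that works, compare other formulations by indels, since particles that deliver GFP well may not suit the longer Cas9 mRNA plus guide.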